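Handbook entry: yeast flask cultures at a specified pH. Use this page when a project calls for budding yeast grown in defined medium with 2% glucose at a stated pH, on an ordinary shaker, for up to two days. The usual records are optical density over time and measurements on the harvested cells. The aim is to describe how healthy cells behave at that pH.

These cultures change their own pH as they feed: ammonium lowers it and urea raises it.

1. Add 2.5 g/L each of ammonium sulfate and urea to ammonium-free base. Together they largely balance and sustain growth, whereas urea alone can slow it badly.
2. Buffer sparingly, using 16.5 mM Na₂HPO₄ with 1.8 mM citric acid for pH 7. At neutrality, even 35 mM of this buffer delays growth considerably.
3. Adjust pH, then filter, because autoclaving breaks down urea.
4. Monitor pH and compare growth with unbuffered medium, because some drift remains and strains may differ.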